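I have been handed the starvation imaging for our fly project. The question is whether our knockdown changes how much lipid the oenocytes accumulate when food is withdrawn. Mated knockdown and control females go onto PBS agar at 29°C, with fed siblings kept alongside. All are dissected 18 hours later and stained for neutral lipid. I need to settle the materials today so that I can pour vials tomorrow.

Does the medium need changing? PBS agar misleads when survival on it is read as how long reserves can last, because flies may die earlier than their stores require. It can also end an experiment before late lipid changes appear. For those questions I would want agar with the holidic diet's minerals and buffer.

My flies are dissected at 18 hours, however, well within the early phase of oenocyte lipid accumulation, and I infer nothing from death times. I will pour one batch of PBS agar, starve both genotypes together, and image them with identical settings.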